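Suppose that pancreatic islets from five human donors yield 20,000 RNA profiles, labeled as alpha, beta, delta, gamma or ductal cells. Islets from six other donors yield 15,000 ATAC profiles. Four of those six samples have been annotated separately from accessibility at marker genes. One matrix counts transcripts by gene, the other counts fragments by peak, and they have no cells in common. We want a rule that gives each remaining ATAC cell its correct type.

Begin with a cell in a hidden state z. Sequencing produces either RNA counts x from p(x | z) or peak counts a from p(a | z). We therefore seek encoders f(x) and g(a) that recover comparable coordinates. With no cell observed both ways, the connection must come from prior peak–gene relationships. GLUE uses these while minimizing an unsupervised loss L₀. We supply counts, since binarizing discards information without an expected gain.

If alignment succeeds, cells near the same point have similar type probabilities, whichever assay measured them. It follows that we can estimate

P(type c | a) ≈ n(c)/30,

where n(c) counts type c among the 30 RNA cells closest to g(a). Choosing the largest value completes the rule, and labels were needed only at this last stage.

Now consider putting them in earlier, through a linear classifier:

L = L₀ + λ × mean[−log softmax(Wf(x) + b)ᵧ],

where y is the RNA cell's label. The new term contains f but not g. It can fall when delta and gamma transcriptomes move apart, regardless of where their ATAC counterparts sit. Lowering it therefore does not guarantee the alignment on which our estimate rests.

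This argument shows how harm could occur, although the mechanism has not been tested. In practice the term usually fails to help, and for GLUE we should predict that λ = 0 wins, even on shared types. Other objectives can respond differently, as scDML does by improving.

Any test must consequently involve g. For K shared types, define a score on independently annotated ATAC cells:

B = (1/K) × Σ (correct calls of type c / cells of type c).

Train at λ = 0 and several positive values, with a common set of seeds and the same 30-neighbor rule. Pick the best positive λ using two annotated donors. On the other two, compute Δ = B(λ) − B(0) for each seed. Adopt the classifier only if the average Δ is positive and exceeds run-to-run variation. Otherwise, label the remaining islet cells from the model trained on L₀ alone.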